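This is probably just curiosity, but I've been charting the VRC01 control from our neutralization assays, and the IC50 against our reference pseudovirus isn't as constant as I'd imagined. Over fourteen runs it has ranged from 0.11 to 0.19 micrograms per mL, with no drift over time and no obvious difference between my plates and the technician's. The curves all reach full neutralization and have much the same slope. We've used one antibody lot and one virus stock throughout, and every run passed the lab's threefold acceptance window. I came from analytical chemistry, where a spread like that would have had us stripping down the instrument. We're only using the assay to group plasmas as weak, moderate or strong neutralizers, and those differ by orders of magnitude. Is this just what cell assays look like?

Yes, this is what cell assays look like, and yours is a well-behaved one. Your whole range is about 1.7-fold, which over fourteen runs suggests a coefficient of variation of roughly 15 to 20%. Twofold differences between runs are routine in pseudovirus neutralization, which is why labs use a threefold window.

The detector here is a living cell population, so passage number, density and health all change the response a little. Add small errors in virus input and serial dilution, then interpolate an IC50 from points several-fold apart, and you can easily get the spread you see. With no drift, no operator effect and consistent slopes and plateaus, there is nothing to troubleshoot.

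It also has little bearing on categories that differ by orders of magnitude. A plasma with an ID50 of 1,000 might read 750 one week and 1,300 the next, so only one sitting close to a cutoff could change groups. If that call matters, repeat it and take the geometric mean.

Keep the chart going, ideally on a log scale because the errors are multiplicative. It will be most useful when you change the virus stock or antibody lot, so save enough of the current ones to run old and new side by side. Meanwhile, carry on as you are.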